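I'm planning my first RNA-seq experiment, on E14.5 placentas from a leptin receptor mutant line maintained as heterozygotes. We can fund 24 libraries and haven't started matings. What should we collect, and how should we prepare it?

I'd compare wild-type and homozygous littermates from het × het matings, plus wild types from concurrent wild-type × wild-type matings within your colony, with four placentas per group per sex. A het dam's metabolism may affect all her placentas, which littermate comparisons would miss.

1. Plan on 12 to 15 intercross litters, since each genotype and sex combination averages one conceptus in eight, and about six wild-type litters. Match dams for age and parity.
2. Collect at a consistent time of day. Dissect in cold PBS, remove decidua consistently, and weigh fetus and placenta.
3. Halve each placenta through the centre, snap-freezing half and fixing half for histology.
4. Genotype and sex using fetal tail, avoiding maternal contamination. Sample at least six litters per cross, choosing same-sex littermate pairs from intercrosses.
5. Column-extract RNA with DNase in balanced batches, aiming for RIN 8 or higher.
6. Prepare stranded poly(A) libraries together and sequence about 30 million read pairs each.

Include litter (as a random effect) and sex in the analysis, keep the two wild-type groups separate, and bank the hets for follow-up.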